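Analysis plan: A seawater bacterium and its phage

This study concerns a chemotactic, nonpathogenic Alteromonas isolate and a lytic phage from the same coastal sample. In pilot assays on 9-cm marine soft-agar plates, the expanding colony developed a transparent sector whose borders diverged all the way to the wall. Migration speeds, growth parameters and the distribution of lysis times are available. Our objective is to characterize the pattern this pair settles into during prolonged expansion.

The natural first analysis would fit lines to the borders and interpret their angle as a balance between killing and invasion. We will not rely on it. Unused attractant in the sector can redirect the flanks until they reunite around a small, co-migrating infection, often beyond the reach of a pilot plate. Whether this marine pair does so must be tested.

**Primary measurement.** Hosts will be passaged from the colony edge until speed is constant, limiting distortion by faster mutants. They will be placed near a corner of 24-cm plates of 0.2–0.3% agar, with titrated phage about 2 cm ahead and a mineral oil overlay to prevent drying. Imaging will last about 48 hours. Consecutive-frame subtraction will isolate the moving front from subsequent lysis.

**Decision rule.** A pattern will count as steady only if the gap at the front reaches a constant width and the infection advances at front speed. Gaps still changing at the wall will be classed as unresolved.

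**Essential model structure.** Our reaction-diffusion-advection model will track nutrient R and attractant a independently. Infection will pass through L ≈ 1/CV² stages, where CV is the standard deviation of the latent period divided by its mean. Pooled resources or exponential latency could spuriously sustain an open sector.

**Remaining terms.** To avoid excessive clearing behind the front, lysis rate will be ηf and burst size 1+βf, with f = R/(R+K) and growth half-saturation constant K. Infected cells will retain swimming and consumption but lose division. Drift will follow χ∇ln[(1+a/a₋)/(1+a/a₊)] for sensing limits a₋ and a₊. Phage reactions will shut down smoothly below one virion per grid cell.

**Validation and scope.** We will estimate χ and bacterial diffusion from front speed, check successive contours, and predict a second geometry with parameters fixed. We will also vary infected-cell chemotaxis, since transport appears to need roughly four-fifths of normal responsiveness, a figure supported only by simulation. Conclusions will apply to days on uniform agar and exclude resistance and lysogeny.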